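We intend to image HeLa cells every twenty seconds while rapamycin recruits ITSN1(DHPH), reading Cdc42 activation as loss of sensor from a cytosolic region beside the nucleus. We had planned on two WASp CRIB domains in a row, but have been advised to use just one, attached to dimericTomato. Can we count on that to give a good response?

Yes. In this system it roughly doubles the response of a single domain. To see why the design matters, start from what the images record.

Let the total amount of sensor be T, with M₀ on the membrane at rest and M₁ after recruitment. Ignoring other compartments, and at constant volume, cytosolic intensity is proportional to T − M. Therefore:

Depletion = 100 × (1 − after/before) = 100 × (M₁ − M₀)/(T − M₀).

Only newly bound sensor enters the numerator. A useful design must therefore raise M₁ while keeping M₀ low. Two consecutive WASp CRIBs fail the second condition, since they occupy the membrane in these cells before rapamycin arrives. The dimericTomato fusion partly prevents that, so some resting rim may remain. Expect after/before to be near two thirds, which is a depletion of about a third.

The derivation requires intensities free of background and a constant geometry. Build the dimer, recruit with 100 nM rapamycin for about five minutes, and apply the formula to background-subtracted readings from cells whose membrane marker shows a steady outline.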